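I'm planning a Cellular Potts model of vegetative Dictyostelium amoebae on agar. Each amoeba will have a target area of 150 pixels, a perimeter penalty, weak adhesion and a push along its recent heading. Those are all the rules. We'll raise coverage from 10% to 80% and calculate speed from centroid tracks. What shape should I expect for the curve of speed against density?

Notice that you think of each amoeba as one body, while your rules specify only how much area and edge it has. When a simulation drives an object against an obstacle, it can use any escape that the rules allow, including ones impossible for the real object. If coming apart is affordable, the obstacle may stop being one.

Your amoebae are sets of pixels sharing a label, the heading term drives them, and their neighbours are the obstacles. Detached pieces could slip past while the centroid moves smoothly on. Crowded speeds would then be too high, and you might conclude that contact helps amoebae move.

In Potts models with persistent motion, speed can indeed rise with density, probably because cells fragment and pass through one another, and enforcing connectivity can turn that rise into a fall. For your parameters this is only a suspicion. I'd tentatively expect intact amoebae to slow down, but the model as written could go either way.

Before interpreting the curve, watch the 80% runs with every amoeba coloured separately. Count the connected pieces of each, and plot the fragmented fraction against coverage. Then repeat the whole series with a connectivity constraint, changing nothing else, and confirm that solitary amoebae still crawl realistically. Be especially wary if speed rises while persistence time does not. If the rise vanishes together with the fragments, treat it as an artefact.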